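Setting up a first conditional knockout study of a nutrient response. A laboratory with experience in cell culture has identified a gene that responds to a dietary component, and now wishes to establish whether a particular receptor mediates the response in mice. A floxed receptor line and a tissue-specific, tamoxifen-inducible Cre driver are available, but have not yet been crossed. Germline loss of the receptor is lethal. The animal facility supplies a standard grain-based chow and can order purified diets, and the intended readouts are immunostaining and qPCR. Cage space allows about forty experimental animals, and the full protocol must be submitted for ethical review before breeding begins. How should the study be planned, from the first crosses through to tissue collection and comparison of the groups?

Use a two-by-two design, with knockouts and controls each fed a diet with or without the component. Withhold it first, delete the receptor, then restore it to half the animals. Otherwise, expression induced by ordinary chow can linger for weeks and hide a real dependence on the receptor.

Cross the Cre driver to floxed homozygotes, then cross Cre-positive heterozygotes back to floxed homozygotes. Breed the resulting Cre-positive homozygotes to Cre-negative homozygotes, giving half knockouts and half littermate controls. Allow about nine months to reach experimental age, and genotype for the deleted allele to catch germline recombination.

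Spend eight animals on a pilot checking deletion, antibody specificity, and how quickly withdrawal lowers staining and refeeding restores it, leaving four groups of eight. That detects only large effects, so check power against the pilot. Balance sexes, mix genotypes within cages, and randomize diets across several cages each. If space permits, add tamoxifen-treated Cre-only mice to test for Cre effects.

Grain-based chow may contain your component or related compounds, so move everyone to a purified diet lacking it at least two weeks before tamoxifen. A stored nutrient such as vitamin A may need withdrawing from the dams, around embryonic day 14, and from the pups thereafter. Even a minimum adequate level may keep the gene induced, so agree safe depletion of an essential nutrient with your veterinarian.

Once the target is low, at about eight weeks old (four if depleted from gestation), give all groups tamoxifen, typically 75 mg/kg intraperitoneally daily for five days. Wait three to four weeks for the receptor and drug effects to fade, or about one if deficiency threatens health or the targeted cells are rapidly replaced from undeleted progenitors. Don't rely on this wait to clear existing target protein. Then start the calorie-matched test diets, with three to seven days a reasonable first guess.

Collect at one time of day in a consistent feeding state. Snap-freeze tissue for qPCR and fix an adjacent piece, perfusing out blood if using mouse antibodies. Measure the deleted exon, your gene and a known receptor target, and score staining blind. The key test is the genotype-by-diet interaction, accounting for sex and cage, which shows whether deletion shrinks the response. This tests induction, and established expression may be maintained differently.

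Write the pilot, breeding surplus, possible maternal depletion, dose and timing ranges, and humane endpoints into the ethics application. Deletion or deficiency may also cause illness, so include regular weighing and food intake checks.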